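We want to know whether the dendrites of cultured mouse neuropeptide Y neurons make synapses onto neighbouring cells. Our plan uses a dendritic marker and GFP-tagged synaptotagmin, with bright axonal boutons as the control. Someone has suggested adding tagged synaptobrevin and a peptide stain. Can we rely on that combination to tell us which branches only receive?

It can nominate outputs but cannot exclude them. Used alone, synaptotagmin::GFP misses clear-vesicle synapses in larval fly CCAP midline arbors, even while peptide-rich fibres shine. Synaptobrevin::GFP reveals more of those arbors, though only patchily, and applying this to mouse cells is an extrapolation.

Express each reporter in sister cultures, stain identically for GFP and neuropeptide Y, and compare dendrites with peptide-rich boutons in each cell. Peptide-free stretches showing only synaptobrevin are candidates, although some could hold travelling vesicles. Report doubly blank branches as having no detected output, and take your candidates to electron microscopy.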